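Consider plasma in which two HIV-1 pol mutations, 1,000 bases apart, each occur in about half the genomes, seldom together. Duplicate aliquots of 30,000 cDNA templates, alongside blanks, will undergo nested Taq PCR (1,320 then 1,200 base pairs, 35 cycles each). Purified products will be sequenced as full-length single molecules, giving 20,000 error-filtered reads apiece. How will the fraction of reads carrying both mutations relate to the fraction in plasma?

A full-length read reports linkage in the final PCR molecule, so the question is whether that molecule descends from just one cDNA. Here nearly half the templates carry only the first mutation and nearly half only the second. An exchange between these classes, anywhere in the intervening 1,000 bases, gives a molecule with both mutations or neither.

The conditions strongly favour such exchanges. Starting from 30,000 templates, amplification approaches a plateau after roughly 25 to 30 cycles, and the nested round will spend many more cycles there. Incompletely extended strands then anneal to abundant, almost identical products and are completed on a different template. The interval between the mutations covers most of the amplicon, so most switches will fall within it.

If r is the fraction of reads whose two sites come from independently drawn templates, the observed double-mutant fraction is approximately the true fraction multiplied by (1 − r), plus 0.25r. A rough, plausible range for r under this heavy cycling is 20 to 50%. A true frequency of 1% would then appear as about 6 to 13%, and an r of only 4% would nearly double it.

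Taq substitutions at the particular site needed should add only roughly a tenth of a percent, which is minor by comparison. Error filtering will not remove the chimeras, because they are accurately read molecules. Blanks will stay clean, and the duplicates should agree because they share the same bias.

The reads will therefore substantially overstate the plasma double-mutant fraction, moving it towards the 25% expected without linkage. Reads with neither mutation will rise too, while each mutation remains near 50%. Measuring true linkage calls for limiting-dilution single-genome amplification, or unique molecular tags added during cDNA synthesis with consensus calling. A mixture of the two single-mutant templates processed alongside would measure the artefact.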